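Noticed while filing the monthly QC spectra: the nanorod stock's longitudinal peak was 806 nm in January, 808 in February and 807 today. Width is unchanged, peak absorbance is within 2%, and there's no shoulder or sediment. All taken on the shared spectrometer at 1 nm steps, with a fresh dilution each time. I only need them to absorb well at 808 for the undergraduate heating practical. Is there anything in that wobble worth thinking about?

No, your nanorods are fine for the practical. Readings of 806, 808 and 807 nm are within one step of their average, with no trend. The longitudinal band is broad and nearly flat at the top, so a little noise easily moves the highest point by a nanometre or two, and the effect on absorption at 808 nm is negligible. A 2% difference in absorbance is also what you'd expect from making fresh dilutions.

Real deterioration would look like a steady drift of 10 nm or so, a broader band, a growing long-wavelength tail or a loss of around 10% in absorbance. Your unchanged width and lack of shoulder or sediment all point to a stable stock.

Keep storing it as you have been, and file today's spectrum as a pass. For the class, make one batch of working dilution on the day and set it by its absorbance at 808 nm, so that every group starts with the same sample.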